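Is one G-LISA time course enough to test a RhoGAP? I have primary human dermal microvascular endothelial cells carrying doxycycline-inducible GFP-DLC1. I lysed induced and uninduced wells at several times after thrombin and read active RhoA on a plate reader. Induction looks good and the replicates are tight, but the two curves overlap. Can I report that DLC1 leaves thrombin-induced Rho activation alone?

A lysate measurement sums active RhoA over the entire cell, and that sum can hold steady while one region is strongly inhibited. DLC1 can do this in primary endothelium, blocking the thrombin response at the basal membrane despite normal bulk activation. More wells cannot recover the lost location. The evidence concerns pull-downs, so the same weakness in G-LISA is probable but not directly established. You can check by running your assay beside the following experiment.

1. Prepare matched inducible cultures for GFP, GFP-DLC1 and inactive GFP-DLC1-R677E. The mutant may be dominant negative, so it cannot replace GFP.
2. Introduce dT-2xrGBD, whose two rhotekin domains carry dimeric Tomato to endogenous Rho-GTP. Use as little as gives a clear control response, and plate equal densities on fibronectin-coated glass.
3. Set up total internal reflection fluorescence microscopy at a constant angle with focus lock. Restricting excitation to the cell's underside is essential, since the readout is redistribution and overall brightness does not increase.
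4. Acquire every 10 seconds, allowing 3 minutes before thrombin and 12 afterward.
5. Outline each footprint and calculate F(t)/F0, its mean intensity minus background divided by the prestimulus average of that quantity.
6. Plot the traces and compare a prespecified point near 2 minutes, using at least three independent experiments. Let a pilot determine cell numbers, because the effect size is poorly established.
7. Follow footprint changes and include vehicle and inert membrane marker controls, since retraction also alters the signal.

A flat wild-type trace beside two rising controls indicates GAP-dependent inhibition. If G-LISA activation persists, that supports a local effect, although you should blot total RhoA in case its abundance has shifted. Report it as inhibition of basal membrane Rho activation. These traces cannot resolve isoforms, compare resting activity or establish that DLC1 acts at adhesions.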